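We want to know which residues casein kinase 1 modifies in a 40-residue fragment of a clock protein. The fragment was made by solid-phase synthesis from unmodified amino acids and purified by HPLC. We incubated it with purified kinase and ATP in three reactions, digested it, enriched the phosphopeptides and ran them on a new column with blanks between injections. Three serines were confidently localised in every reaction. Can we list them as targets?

The answer follows from where a measured phosphate can originate. At any site,

signal = phosphate from the expression host + phosphate from enzymes purified with the substrate + carryover + phosphate from the added kinase preparation.

Search scores describe identity and position, so they cannot separate these terms. With substrate grown in bacteria, the first three may give intermittent identifications once enrichment concentrates them. The last term must then be isolated by comparison with replicated substrate-plus-ATP reactions processed identically. Laboratories differ in how much background they find, so it needs checking for each such preparation.

This fragment, however, was chemically synthesised from unmodified amino acids. It never met a host or its enzymes, so the first two terms vanish. The new column and intervening blanks address the third, which you can confirm by looking at the blank traces. That leaves

signal = phosphate from the added kinase preparation.

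The usual reading therefore holds. Apply your normal false discovery and localisation thresholds, check sequence coverage, and report the three reproducible serines as in vitro targets of this kinase preparation.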